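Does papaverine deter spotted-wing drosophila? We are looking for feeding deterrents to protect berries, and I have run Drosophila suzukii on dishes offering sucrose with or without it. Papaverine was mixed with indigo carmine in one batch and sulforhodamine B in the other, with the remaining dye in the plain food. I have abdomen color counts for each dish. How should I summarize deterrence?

Most people would pool the batches, but that could make your deterrent look better than it is. Indigo carmine becomes less visible over time in papaverine food. Flies that ate only that food may pass for unfed, while those that sampled both may pass for plain-food feeders.

Use only the dishes with papaverine in red. Calculate (red − blue)/(red + blue + purple), where negative means deterrence. Report the colored fraction too, and exclude dishes below 50%.

In the other batch, avoidance is probably inflated and participation is a minimum. Relabeling blank flies will not rescue it, because mixed feeders may also be hidden among the red ones.

From now on, always put 0.5 mg/mL sulforhodamine B with papaverine and 0.25 mg/mL indigo carmine in plain sucrose. Alternate positions, and measure dye preference on separate sucrose-only dishes.

The size and speed of the fading are not established. To check your recipe, compare each dye with and without your highest dose, fresh and after the full storage and feeding period.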